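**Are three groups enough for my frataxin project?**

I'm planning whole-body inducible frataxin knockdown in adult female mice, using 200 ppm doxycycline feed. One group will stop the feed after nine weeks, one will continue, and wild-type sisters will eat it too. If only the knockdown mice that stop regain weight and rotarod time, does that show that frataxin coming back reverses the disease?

No. Such mice can improve with roughly a quarter of normal brain frataxin and hardly any recovery in heart or muscle. Stopping the feed removes doxycycline as well as the silencing, and neither control separates those changes.

Not every lab sees the same pattern, so blot each affected tissue from all three groups when improvement starts. To test whether frataxin suffices, add mice that keep eating doxycycline and receive an shRNA-resistant transgene, empty vector or vehicle. High AAV8-frataxin doses are lethal, so begin at 0.5–1 × 10^14 vg/kg intravenously, and compare protein and performance with your withdrawal group.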